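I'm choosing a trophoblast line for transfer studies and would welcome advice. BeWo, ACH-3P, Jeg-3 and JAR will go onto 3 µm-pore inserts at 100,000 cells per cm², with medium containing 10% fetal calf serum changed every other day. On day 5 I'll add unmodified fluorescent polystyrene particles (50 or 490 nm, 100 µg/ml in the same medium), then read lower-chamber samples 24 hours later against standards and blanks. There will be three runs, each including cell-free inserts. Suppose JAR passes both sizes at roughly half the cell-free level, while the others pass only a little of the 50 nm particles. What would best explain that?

The 490 nm particles are the most informative part of this result. They are far too large to pass through intact cell junctions, and transcytosis would be unlikely to carry more than a small fraction across in a day. Passage at half the cell-free level, with little discrimination over a tenfold range in diameter, points to openings much larger than either particle, leading straight to exposed membrane pores.

It is worth asking whether the particles could create those openings by killing cells during the exposure. To explain your result, they would have to strip or disrupt a substantial part of the JAR layer early in the 24 hours while sparing three related lines. Unmodified polystyrene is generally well tolerated at 100 µg/ml, especially in 10% serum, where adsorbed proteins coat its surface. Marked membrane damage is mainly a feature of positively charged particles, so toxicity is an unlikely explanation here.

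The other lines might also look tight because particles aggregate or stick in the membrane. However, the cell-free inserts and JAR use the same particles, medium and membrane, and show that both sizes can get through. Cellular uptake could trim recovery somewhat, but is unlikely to account for so large a contrast.

The best explanation is that JAR has not formed a continuous, sealed layer by day 5 under these conditions, probably growing in patches or piled clusters with gaps between them. BeWo, ACH-3P and Jeg-3 have formed effective particle barriers, with the slight 50 nm passage reflecting limited transcellular transport or occasional small defects. I would choose among those three, using electrical resistance, fluorescein permeability and junctional staining such as ZO-1 to rank them, and set JAR aside for this transfer protocol.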